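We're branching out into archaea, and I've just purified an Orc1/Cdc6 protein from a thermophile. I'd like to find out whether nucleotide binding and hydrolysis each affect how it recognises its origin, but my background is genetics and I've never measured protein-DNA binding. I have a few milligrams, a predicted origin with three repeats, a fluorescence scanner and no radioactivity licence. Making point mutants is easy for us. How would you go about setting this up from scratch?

I'd use gel shifts with fluorescent DNA, comparing wild type with mutants defective in binding or hydrolysis.

1. Make Walker A (lysine to alanine, binding) and Walker B (glutamate to glutamine, hydrolysis) mutants. Check their solubility, and test hydrolysis by malachite green assay at elevated temperature.
2. Check A260/A280, because these proteins often copurify with tightly bound ADP. If necessary, strip it by guanidine unfolding and refolding, then confirm that adding nucleotide gives active protein.
3. Order a Cy5-labelled duplex of about 40 bp containing one repeat, plus a scrambled control.
4. Titrate 1 nM to 2 µM protein against 2 nM probe in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium chloride, 5% glycerol, 0.1 mg/ml BSA and 10 ng/µl poly(dI-dC). Compare no nucleotide with 1 mM ADP, ATP or ATPγS.
5. Incubate for 20 minutes at 50 °C, then run on 6% native acrylamide in 0.5× TBE. Omit tracking dyes, which can fluoresce.
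6. Fit fraction bound for an apparent Kd, in triplicate.

A Walker A defect implicates nucleotide binding, while matching changes with Walker B and ATPγS implicate hydrolysis. Then try the whole origin, since nucleotide may mainly affect cooperativity between repeats. If bands smear, switch to fluorescence anisotropy on a plate reader.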